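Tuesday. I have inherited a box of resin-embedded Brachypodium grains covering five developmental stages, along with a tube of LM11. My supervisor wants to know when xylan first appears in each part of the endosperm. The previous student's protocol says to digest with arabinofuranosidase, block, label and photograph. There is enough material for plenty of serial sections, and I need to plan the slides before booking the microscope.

What would a negative slide mean? Only that LM11 found nothing to bind. The enzyme clips arabinose, but acetyl groups would remain. They probably explain why oat's subaleurone layers stay dark after digestion although NaOH reveals xylan there. I could end up dating accessibility instead of deposition. The oat evidence is only qualitative, so I need my own comparison at every stage.

I'll give everything 30 minutes in 2 M urea and a thorough PBS rinse, then split neighboring sections among buffer, enzyme and NaOH. I'll pilot around 0.1 M for 30–60 minutes at room temperature, stopping where labeling levels off without sections lifting.

Next come PBS washes until neutral, 30 minutes in 1% BSA, and LM11 for an hour on the bench plus overnight at 4 °C. Exposure stays fixed. Xylanase and antibody preabsorbed with wheat arabinoxylan should each erase the signal on unmasked sections.

I'll score each region from the NaOH series and write "first detected", since even those slides could miss some xylan.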